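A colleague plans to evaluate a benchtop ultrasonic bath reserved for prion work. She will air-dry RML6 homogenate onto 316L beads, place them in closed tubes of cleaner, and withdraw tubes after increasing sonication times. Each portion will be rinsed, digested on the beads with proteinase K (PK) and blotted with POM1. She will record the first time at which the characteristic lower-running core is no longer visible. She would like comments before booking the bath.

The endpoint needs changing, because it could be met before the bath is switched on. RML6 dried onto these beads survives PK as weakened bands level with undigested prion protein. The 6–8 kDa drop familiar from free homogenate need not appear. A time course read for that drop could show apparent success, or apparent digestion failure, while the steel is still contaminated.

The most useful addition is an uninfected partner at every time point. She should proceed as follows, under her usual prion containment.

1. Coat equal portions of beads with infected or uninfected homogenate, and dry them identically. Keep some of each homogenate undried.
2. Give each pair the same cleaner, sonication time and rinses. Reserve an uncleaned pair.
3. Divide each portion into digested and undigested samples. For digestion, add 20 µL of phosphate-buffered saline containing 25 µg/mL PK directly to the beads, and shake at 1,100 rpm for 30 minutes at 37°C.
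4. Blot these alongside both free homogenates, with and without PK.
5. Confirm that uncleaned uninfected beads start with a strong signal, that no uninfected beads keep bands after PK, and that free infected homogenate shifts. Surviving normal protein or an unshifted free control means incomplete digestion, which she should adjust and repeat.
6. Check that uncleaned infected beads retain signal after PK. If they do not, she should investigate coating and recovery before interpreting the series.
7. At each time, count all prion protein persisting on infected beads, including any shifted core.

Sonicating the uninfected partners matters because she needs to know that normal protein is still digested after that particular treatment. The blot's detection limit is unknown, so a blank will not establish that the beads are noninfectious. Her endpoint should be the earliest time from which no resistant signal is detected at either position, with the controls passing.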